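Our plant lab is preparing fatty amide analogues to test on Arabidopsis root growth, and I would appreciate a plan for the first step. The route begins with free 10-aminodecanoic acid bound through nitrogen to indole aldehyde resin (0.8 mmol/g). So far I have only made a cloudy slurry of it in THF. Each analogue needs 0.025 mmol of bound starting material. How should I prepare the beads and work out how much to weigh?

Your yield per gram depends heavily on the drying agent used during imine formation. Acetic acid/methanol (3:2) solves the solubility problem, and in that mixture abundant 3 Å molecular sieves should load around threefold more than the customary trimethyl orthoformate. This margin is not widely verified, but two small parallel batches will show yours.

1. Fully dissolve 2.4 mmol of amino acid in 7.5 mL glacial acetic acid.
2. Pour it onto 150 mg resin and 5 g sieve pellets in 5 mL anhydrous methanol. Agitate at 37 °C for 18 hours.
3. Transfer the suspension off the pellets, rinsing them with the same liquid.
4. Introduce 3.6 mmol sodium cyanoborohydride in 2.5 mL anhydrous methanol. Allow 18 hours of stirring at room temperature, vented in a hood for hydrogen and HCN. All liquids are cyanide waste.
5. Rinse with methanol until dust-free, dry, protect with Fmoc-OSu/DIPEA, then wash and dry again.

Treat a weighed sample with piperidine and read at 301 nm (1 cm cell). Loading in mmol/g is absorbance × mL × dilution / (7.8 × mg resin). Divide 0.025 by this for grams per analogue.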